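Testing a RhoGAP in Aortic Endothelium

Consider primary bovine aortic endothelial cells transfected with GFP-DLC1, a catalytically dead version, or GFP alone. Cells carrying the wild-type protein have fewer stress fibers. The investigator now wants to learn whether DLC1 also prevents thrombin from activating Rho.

The customary test is a rhotekin pull-down, but it risks a false negative, because DLC1 can silence basal membrane Rho without lowering total RhoA-GTP. Observe that membrane directly. Coexpress dT-2xrGBD, a sensor that relocates to endogenous active Rho, and film the cells by total internal reflection fluorescence microscopy while adding thrombin. Subtract background, divide each footprint's mean intensity by its prestimulus average, and compare constructs at about 2 minutes. A flat wild-type trace beside two rising controls indicates GAP-dependent inhibition, even when the lysates look alike.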